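Hot chemical lysis is meant to free malaria parasite DNA from dried blood spots. An hour or two works, but an overnight treatment can leave scarce parasite DNA undetectable, even as human DNA recovery improves. The reason is unknown.

A heat pulse can likewise be overdone. In fly salivary glands carrying a heat-triggered replication gene, nuclei start copying DNA more nearly together after 35 °C than after 37 °C, probably because stronger heat interrupts transcription. Both procedures work best with restraint.

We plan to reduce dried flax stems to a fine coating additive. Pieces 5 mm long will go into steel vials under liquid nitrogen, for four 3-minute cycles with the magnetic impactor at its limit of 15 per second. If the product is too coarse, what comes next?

Our harsh treatment is the rate, which could make flax seem tougher than it is. Unlike lysis, the first thing to reduce is speed, since time probably isn't the trouble.

Dried root, on limited evidence, grinds to half the diameter at 10 per second that it reaches at 15, where additional cycles fail to catch up. Stems may behave similarly, so check.

1. Hold off adding cycles.
2. Run matched loads at 8, 10, 12 and 15, and measure particle size. An overshoot should show as finer powder below 15.
3. Repeat the best rate and its neighbours on fresh stems.
4. Tune grinding time at the confirmed rate.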